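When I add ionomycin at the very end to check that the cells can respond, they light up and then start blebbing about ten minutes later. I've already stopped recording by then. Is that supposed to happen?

Yes, that's expected. Ionomycin holds calcium at a high level for far longer than a normal signal would, which activates proteases such as calpain, loosens the membrane from the actin cortex and overloads the mitochondria. The cells bleb, and many eventually die. Since this starts after you've stopped recording, it doesn't affect your data, and the bright response shows that the indicator was working.

There's no need to change anything if this is simply your final check. Around 1 to 5 µM is usual, and a minute or two of recording is generally enough to catch the plateau. If you ever use that value as a maximum for normalization, take it before the cells change shape or leak indicator. Should blebbing start to intrude on that window, lower the dose, checking that the signal still saturates. Bear in mind that ionomycin bypasses receptors, so a cell can pass this check and still be unable to respond to your particular stimulus.

The one thing to watch is carryover, because ionomycin sticks to tubing and plastic. Treat each dish as finished once it has been exposed, and rinse reusable chambers and lines with ethanol, if they tolerate it, followed by plenty of water and buffer. If the next dish starts out bright or blebs before you've added anything, check for residual ionomycin first.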